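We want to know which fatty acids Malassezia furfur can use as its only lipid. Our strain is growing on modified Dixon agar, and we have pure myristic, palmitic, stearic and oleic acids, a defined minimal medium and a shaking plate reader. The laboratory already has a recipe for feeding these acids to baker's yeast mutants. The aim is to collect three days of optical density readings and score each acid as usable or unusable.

Start from what produces a reading:

OD600 = medium and supplement background + inoculum + growth on carried-over lipid + growth on carrier + growth on the test acid.

Only the last term answers the question, and it exists only if the carrier permits growth. Brij-58 does so for Saccharomyces cerevisiae fatty acid synthase mutants, but lipid-starved M. furfur and M. pachydermatis do not grow in it, even with 1 mM oleic or palmitic acid. Using less does not help. Usable acids would therefore score as unusable.

The carrier must also feed nothing itself, which excludes Tweens with their mixed fatty acids. Both conditions are met by 1% Tergitol NP-40, a different product from Nonidet P-40. The remaining terms dictate the procedure.

1. Remove carried-over lipid, which may explain weak growth in older Brij recipes. Suspend colonies in plain water, then shake about 5 million cells per ml in minimal medium without lipid or detergent for three days at 33°C. Roughly three quarters should survive.
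2. Supply the test term. Warm each acid at 10 mM in 10% Tergitol until dissolved, and filter. Rewarm saturated stocks before use.
3. Combine 15 µl stock, 15 µl cells and 120 µl minimal medium per well. Include cells with Tergitol alone and a cell-free blank for every supplement.
4. Shake at 33°C, reading OD600 hourly for 72 hours.
5. Remove background and inoculum by calculating G(t) = [OD(t) − blank(t)] − [OD(0) − blank(0)]. Inspect wells microscopically, since saturated chains of 16 or more carbons can aggregate.

G should stay near zero with Tergitol alone and rise strongly with palmitic or oleic acid. If palmitic acid fails although starved cells recover in Dixon medium in about a day, suspect the carrier. Poor growth, expected with myristic acid, speaks only for the free acid.

The carrier evidence covers one strain per species, so first try yours in both detergents, with and without palmitic acid.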